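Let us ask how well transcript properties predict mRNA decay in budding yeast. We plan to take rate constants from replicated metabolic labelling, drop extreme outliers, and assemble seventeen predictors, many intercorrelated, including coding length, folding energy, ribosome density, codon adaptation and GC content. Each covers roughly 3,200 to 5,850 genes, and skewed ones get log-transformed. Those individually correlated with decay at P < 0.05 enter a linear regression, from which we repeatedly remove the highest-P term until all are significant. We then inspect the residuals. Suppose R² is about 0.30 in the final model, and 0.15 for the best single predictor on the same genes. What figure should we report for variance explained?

Backward elimination drops a term when the remaining predictors already carry nearly all its information about decay. With correlated predictors, a different order or threshold could leave us with different survivors, but those substitutes would give almost the same fitted values. With thousands of genes, a term that fails at P < 0.05 contributes at most roughly 0.001 to R², and fitting seventeen candidates inflates it by only about 0.005. Neither matters at the precision we need. We should therefore report that transcript properties together explain about 30% of the variance in measured decay rates among the genes analysed, twice the 15% explained by the best single predictor.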